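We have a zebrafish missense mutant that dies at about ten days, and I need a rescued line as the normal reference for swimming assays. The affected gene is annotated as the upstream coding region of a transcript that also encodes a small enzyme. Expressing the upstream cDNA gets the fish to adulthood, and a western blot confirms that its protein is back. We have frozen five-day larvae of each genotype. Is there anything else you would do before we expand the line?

The small enzyme comes from the same message as your mutant protein, and you have not measured it. The mutation could reduce it through RNA stability or translation, leaving enough for survival but too little for normal swimming. This possibility rests on one fly allele, so check it in your fish.

Unless the enzyme proves unaffected, build your reference with both coding regions intact in their natural arrangement, using the promoter that already rescues.

Start with the frozen larvae. Blot independent pools of wild-type, mutant and rescued fish for the enzyme. Divide each signal by its loading control, then by the wild-type ratio. A deficit that persists in your current line and disappears with the complete construct means the allele affects both proteins.

Before expanding, compare swimming with background-matched wild type and look for signs of enzyme loss, counting malformed fish before any exclusions. Also compare zero, one and two transgene copies in wild-type fish, controlling for insertion site, to see whether extra dosage does harm.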